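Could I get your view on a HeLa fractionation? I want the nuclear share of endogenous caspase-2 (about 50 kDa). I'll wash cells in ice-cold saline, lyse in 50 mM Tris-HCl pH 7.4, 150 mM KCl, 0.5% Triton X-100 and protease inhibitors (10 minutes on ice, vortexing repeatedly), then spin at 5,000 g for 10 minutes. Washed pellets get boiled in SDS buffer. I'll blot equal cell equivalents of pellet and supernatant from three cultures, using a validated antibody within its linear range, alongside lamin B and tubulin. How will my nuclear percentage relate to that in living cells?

Triton dissolves nuclear membranes as well as the plasma membrane, so your pellet keeps mainly what is bound to chromatin or the lamina. Could caspase-2 escape in ten minutes? Soluble proteins diffuse across a nucleus in seconds, and vortexing in 150 mM KCl, followed by washes, favours losing weakly bound ones too. Lamin B is polymerised and stays behind regardless, so your markers would still look clean.

Your percentage will therefore probably underestimate the living value, perhaps severely enough to make a mostly nuclear protein look cytoplasmic, and all three cultures will share that bias. Estimate the share by confocal immunofluorescence of cells fixed before permeabilisation, with knockout cells confirming specificity.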